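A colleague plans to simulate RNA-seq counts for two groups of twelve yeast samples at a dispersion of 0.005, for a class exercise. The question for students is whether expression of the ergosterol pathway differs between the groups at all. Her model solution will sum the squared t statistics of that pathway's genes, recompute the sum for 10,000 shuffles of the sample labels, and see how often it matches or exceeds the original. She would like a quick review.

Most analysts would begin by shuffling sample labels, as she does, and here they would be right.

The dispersion might give a reviewer pause. When simulated counts have dispersions no higher than 0.01, sample-permuting gene set enrichment analysis with signal-to-noise scores declares many sets enriched although changed genes were assigned at random. Those calls are false because enrichment means that a set has more than its share of changed genes.

Her exercise makes no claim about shares. It asks whether anything in one pathway changes, and her score uses only that pathway's genes. If the pathway is unaffected, the labels are interchangeable for those genes, so shuffling them gives the correct null distribution while preserving any correlation among them. If some of its genes do change, a significant result is correct even when the rest of the genome changes just as much. Twelve samples per group provide far more distinct shuffles than she needs.

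She should use the model solution as planned.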